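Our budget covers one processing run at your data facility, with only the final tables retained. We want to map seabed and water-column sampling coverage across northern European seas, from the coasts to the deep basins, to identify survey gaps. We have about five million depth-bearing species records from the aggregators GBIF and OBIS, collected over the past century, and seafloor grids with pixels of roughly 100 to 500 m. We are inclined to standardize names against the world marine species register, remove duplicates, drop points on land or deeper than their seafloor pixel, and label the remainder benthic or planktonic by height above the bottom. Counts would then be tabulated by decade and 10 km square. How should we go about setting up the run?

Because only the tables survive, anything we discard will later look like somewhere nobody sampled, so each filter needs to be judged by the false gaps it could create.

Standardizing names should do little harm, since an imperfect match does not move a sample. Removing duplicates is necessary because GBIF and OBIS overlap heavily, and matching on taxon, position, date and depth should leave at least one record of each visit. Position errors of a few hundred meters will also seldom change the 10 km square.

Those same errors matter much more for the depth filter. A seabed sample lies right on the boundary we would use for rejection, while the pixel gives only a representative depth. With small, symmetric errors, about half of perfectly good bottom records would fall below the grid and be deleted, however accurate the grid is, though reported losses from this filter differ between studies. On a one-in-ten slope, a 500 m pixel spans 50 m of depth, and an old position that is off by a kilometer adds 100 m. Valid bottom records displaced the other way would seem to float and could be labeled planktonic. Midwater samples would mostly survive, so we risk understating seabed coverage and inventing water-column coverage, especially on slopes and in early decades. The land mask poses a similar problem, since shore and narrow fjord samples easily fall in land pixels.

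We should set up the run to flag these conflicts and keep the records, and we can be quite confident that the strict filter would distort the map. After standardizing names and removing duplicates, we should assign benthic or planktonic status from the register's functional groups, using life stage and gear where available and leaving ambiguous cases unassigned. The tables by decade and square should then carry separate counts by habitat, by bands of signed distance from the seafloor, and by distance inland. That lets us exclude gross errors afterward and see whether an apparent gap depends on the tolerance, without paying for another run.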